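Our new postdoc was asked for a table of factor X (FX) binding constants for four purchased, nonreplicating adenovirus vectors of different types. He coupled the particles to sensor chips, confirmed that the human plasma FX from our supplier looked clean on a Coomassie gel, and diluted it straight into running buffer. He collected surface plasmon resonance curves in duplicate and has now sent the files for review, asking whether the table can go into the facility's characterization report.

Hold the table until the run has been repeated with protease-inactivated FX. Material purified from plasma may include enough factor Xa to upset these measurements without showing on a gel. Only some adenovirus types are affected, so even matching duplicates from one tube can yield a false difference between vectors. A sizing column is a poor remedy because Xa and FX separate badly.

The essential change is to incubate the thawed FX with GGACK, at a final 125 µM, for 30 minutes on ice. This chloromethyl ketone permanently blocks the Xa active site, while hexon binding relies on the separate Gla domain. Use this preparation for all four vectors.

Next, remove excess inhibitor by dialysis at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂ at pH 7.4. Dialyze the particles separately against that buffer. Check inactivation with a chromogenic Xa substrate, and determine FX concentration in µM as 17 × A280/1.16 for a 1 cm path.

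Prepare new chips at the lowest workable loading within roughly 300–5,000 response units. Run in fresh dialysis buffer supplemented with 0.1% BSA and 0.05% polysorbate 20. After a pilot, inject four or more concentrations spanning each KD at 50 µL/min, repeating one. Affinities can be subnanomolar, so allow one long dissociation for tight binders. Between cycles, apply running buffer with 3 mM EDTA in place of the divalent cations for two minutes, followed by one minute of re-equilibration. After reference and blank subtraction, fit a global 1:1 model and tabulate koff/kon, omitting poor fits. Lingering anomalies call for checks of aggregation and mass transport.

The existing numbers cannot be corrected arithmetically. Evidence for this interference is informal, its magnitude and direction are unknown, and capsid proteolysis remains an unproven explanation. He can assess it by running treated and mock-treated FX on separate, unused surfaces of each vector.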